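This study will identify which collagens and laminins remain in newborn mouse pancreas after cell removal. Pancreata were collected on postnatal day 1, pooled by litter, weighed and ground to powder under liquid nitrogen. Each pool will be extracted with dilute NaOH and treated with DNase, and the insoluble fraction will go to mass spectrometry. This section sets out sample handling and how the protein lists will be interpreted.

The conventional first choice is to extract directly, pellet the residue and digest it for analysis, and we will follow it. Newborn pancreas needs an extra step when it must keep its architecture, because immature matrix can collapse as cells are removed. In that case the intact organ first receives 5 mM EDC for 5 minutes. Our samples are already powder and have no architecture to protect. Crosslinking them would also capture proteins from broken cells and hinder peptide identification.

We will reserve some unextracted powder from every pool and process the remainder under identical conditions, recovering insoluble material by centrifugation after each treatment and wash. Pellets and reserved powder will be denatured, reduced, alkylated and digested with trypsin. Database searches will allow for hydroxyproline and use a 1% false discovery rate.

Each litter will count as one biological replicate. We will report matrix proteins by litter and use histones and cytoplasmic proteins to judge cellular carryover. Proteins detected only in unextracted powder will be flagged as possible extraction losses.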